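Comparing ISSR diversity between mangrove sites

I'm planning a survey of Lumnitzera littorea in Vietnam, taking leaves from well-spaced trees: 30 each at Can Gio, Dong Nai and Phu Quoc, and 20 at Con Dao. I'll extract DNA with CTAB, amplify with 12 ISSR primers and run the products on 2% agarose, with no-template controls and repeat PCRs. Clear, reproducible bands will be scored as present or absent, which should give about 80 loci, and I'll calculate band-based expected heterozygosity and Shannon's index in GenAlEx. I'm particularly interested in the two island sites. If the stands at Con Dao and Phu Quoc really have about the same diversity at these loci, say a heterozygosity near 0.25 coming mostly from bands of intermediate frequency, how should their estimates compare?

The main question is whether 20 trees at Con Dao would reveal less diversity than 30 at Phu Quoc simply because fewer were sampled. Smaller samples do miss rare variants, which matters for counts of private bands and polymorphic loci. Here, however, the diversity comes mostly from bands of intermediate frequency. A band present in 30% of trees has less than a 0.1% chance of being missed among 20, and even one present in 20% is missed only about 1% of the time. Rare bands contribute little to heterozygosity and only somewhat more to Shannon's index.

There is also a small downward bias in estimated heterozygosity, roughly of order 1/(2n) to 1/n of its value. At 0.25, the difference in bias between the two sample sizes is therefore about 0.002 to 0.004. Random sampling of trees should produce a larger difference, with a rough standard error of 0.01 to 0.02 across 80 reasonably independent loci. Unequal sample size could tip the order of a near tie, but could not create a substantial gap.

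ISSR bands are dominant, so converting their frequencies to allele frequencies assumes Hardy–Weinberg proportions. Selfing could shift the absolute estimates, but it would distort this comparison appreciably only if the islands differed considerably in inbreeding. Nothing given suggests that, and the same band-based measure is being applied to both.

The two estimates should therefore come out close together, both near 0.25 and usually within about 0.03 of each other, with similar Shannon's indices. Con Dao will be slightly less precise and, on average, negligibly lower. Either island could rank first by chance, so a small difference should be read as comparable diversity. The design is adequate as planned, and GenAlEx's unbiased heterozygosity can be reported alongside the standard estimate.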